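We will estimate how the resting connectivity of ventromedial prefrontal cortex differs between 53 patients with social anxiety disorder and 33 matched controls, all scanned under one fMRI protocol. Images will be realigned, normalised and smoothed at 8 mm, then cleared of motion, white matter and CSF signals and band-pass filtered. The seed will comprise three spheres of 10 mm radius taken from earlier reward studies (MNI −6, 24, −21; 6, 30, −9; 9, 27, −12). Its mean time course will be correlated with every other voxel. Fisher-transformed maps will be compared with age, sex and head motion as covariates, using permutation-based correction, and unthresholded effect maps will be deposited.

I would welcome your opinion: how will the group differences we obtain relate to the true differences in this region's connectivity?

The main design choice to weigh is pooling three spheres into one seed. Averaging would mislead if they sampled separate systems whose group differences opposed each other, so their positions matter. The two right-sided centres are only about 5 mm apart, and the left one is about 18 mm from each. With 10 mm radii, the spheres overlap to form one continuous patch of ventromedial cortex. Neighbouring and bilateral parts of this cortex share much of their resting signal, and 8 mm smoothing blends them further. An effect confined to one small part would be diluted, but substantial cancellation is unlikely. Your question concerns the region as a whole, for which the mean time course is a suitable measure and is less noisy than a small seed.

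The rest of the design supports a fair comparison. The coordinates were chosen independently of these data, both groups share one protocol, motion is handled at the individual and group levels, and permutation testing controls false positives. With 53 and 33 participants, the standard error of a standardised group difference is roughly 0.22, so modest effects may miss correction and surviving peaks will tend to look larger than they are. The unthresholded maps will show the fuller picture.

I expect your group differences to reflect the true differences in this region's overall connectivity in direction and broad spatial pattern, within ordinary sampling error and with some attenuation from measurement noise.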